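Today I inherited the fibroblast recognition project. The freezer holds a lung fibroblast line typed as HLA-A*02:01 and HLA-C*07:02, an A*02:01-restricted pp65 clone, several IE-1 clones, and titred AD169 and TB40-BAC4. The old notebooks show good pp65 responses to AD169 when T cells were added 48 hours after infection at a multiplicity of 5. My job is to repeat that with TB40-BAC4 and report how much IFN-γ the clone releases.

I should design this so that a background reading is interpretable, because that may well be what I get. My instinct was to expect a smaller version of the notebook response. But AD169 supplies unusually plentiful pp65, which probably reaches HLA before evasion is established. Given less antigen, US11 alone may silence this epitope by 48 hours. I cannot rely on the absence of US2, US3 and US6 from TB40-BAC4, or on IFN-γ treatment, to preserve it.

First, I will check restrictions. A*02:01 is vulnerable to US11 and C*07:02 mostly escapes, so I need an IE-1 clone restricted by exactly C*07:02. C*07:01 will not do.

Second, the TB40-BAC4 pp65 supernatants will go into the ELISA neat. Only positive controls get serial dilutions.

Third, I will plate uninfected, peptide-loaded and AD169-infected targets, all from this lung line.

Fourth, both clones will see the same batch of infected cells. I will include targets given 300 U/mL IFN-γ for 72 hours before infection to strengthen the HLA-C response, and wash them before co-culture so that added cytokine stays out of my readout.

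Fifth, I will pilot earlier addition, with no promise of success. Other labs have mixed results, and engineered pp65-specific cells present from infection can respond to clinical-like virus. Timing may not be the whole explanation, so I will also change dose and effectors, one at a time, from one stock.

For each clone I will compute (infected − uninfected) / (peptide-loaded − uninfected). Near zero for pp65, with good peptide and HLA-C responses, points to poor presentation of this epitope. Peptide-only responses from both clones would send me to IE-1 staining to check infection. Without a matched US11-deficient virus, my report will describe the mechanism as likely and limit the conclusion to these conditions.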